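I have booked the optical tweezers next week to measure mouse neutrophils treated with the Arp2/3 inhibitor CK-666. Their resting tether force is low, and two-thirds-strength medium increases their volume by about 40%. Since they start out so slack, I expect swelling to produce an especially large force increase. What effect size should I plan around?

Plan around no change. Area grows as volume to the two-thirds power, so your cells need about 25% more surface, while neutrophil folds hold roughly 100% extra. Those folds seem to open at nearly constant tension, and starting slack does not imply a bigger response.

Measure each cell before and after dilution, include an isotonic sham, and collect enough pairs to exclude the smallest rise you care about. Evidence across labs is mixed, so check these cells before describing swelling as a way to restore their tension.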